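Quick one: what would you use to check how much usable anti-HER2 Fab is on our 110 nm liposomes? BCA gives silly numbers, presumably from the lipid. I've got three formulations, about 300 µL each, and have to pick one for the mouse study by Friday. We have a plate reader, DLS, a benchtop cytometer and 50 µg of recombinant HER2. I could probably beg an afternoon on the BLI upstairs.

I'd use the BLI to rank them by HER2 binding, since total protein won't tell you whether the Fab is active. Lipid does interfere with BCA.

Load HER2 at about 5 µg/mL onto sensors matching its tag, or lightly biotinylate it for streptavidin sensors. Avoid protein A, which binds some Fabs directly. Match the formulations by lipid concentration, using a Stewart assay or an incorporated dye, and run threefold dilutions from roughly 100 µM lipid in PBS with 0.1% BSA. Leave out Tween, which is in standard kinetics buffer and disrupts liposomes. Include a sensor without HER2, a sample blocked with soluble HER2 and, if available, Fab-free liposomes. Compare initial slopes, because multivalent binding makes fitted affinities misleading.

For an actual count, or if the BLI falls through, fluorescently label about 20 µg of HER2 and incubate an excess with small liposome aliquots for an hour. Separate on Sepharose CL-4B and read the liposome fractions against labelled HER2 standards. Measure their lipid too, and assume roughly 100,000 lipids per liposome to estimate accessible sites per particle.

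Pick the strongest specific binder that remains near 110 nm with a PDI below about 0.2, since aggregates can flatter binding. If time allows, repeat one BLI dilution of each in 50% mouse serum against a serum-only reference, since serum proteins can hide sites that are accessible in buffer, though a grafted Fab may escape this. Set aside what the mice need first, as 20 to 30 µL of each should cover the BLI at typical stock concentrations.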